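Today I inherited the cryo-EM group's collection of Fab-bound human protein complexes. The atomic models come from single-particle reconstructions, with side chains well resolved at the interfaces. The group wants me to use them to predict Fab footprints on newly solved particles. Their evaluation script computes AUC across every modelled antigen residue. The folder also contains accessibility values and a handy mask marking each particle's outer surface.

I could apply that mask before counting amino acids, but what would it remove? The script ranks footprints against cores as well as other surface, and cores have a distinct composition whichever instrument supplied the coordinates. That difference provides much of the strength of spatially summed log-odds. Masking would leave a much weaker contrast, and mixing accessibility back in would not wholly recover the signal.

So my positives are residues within 4 Å of a Fab, and my background is every other antigen residue. I'll compute log[p_epitope(a)/p_background(a)] with pseudocounts, down-weighting near-duplicates. On each Fab-free biological assembly, I'll sum these values using weights 1 − 0.8d/k for Cα distances d up to k, searching 4–28 Å. Afterwards I'll blend in the negated side-chain half-sphere neighbour count, expecting little extra.

All fitting stays inside homology-split training folds. The masked table gets adopted only if it wins a family-paired comparison. I must also tell the group that this AUC partly measures finding surfaces. If they switch to scoring exposed residues only, I'll have to compare both backgrounds afresh.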